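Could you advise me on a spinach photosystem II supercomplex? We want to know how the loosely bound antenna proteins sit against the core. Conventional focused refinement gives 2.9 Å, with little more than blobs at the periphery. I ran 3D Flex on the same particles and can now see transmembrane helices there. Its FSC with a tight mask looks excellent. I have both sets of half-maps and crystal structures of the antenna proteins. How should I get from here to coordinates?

Before you build, find out what that FSC looks like with the mask off. 3D Flex uses a single learned deformation model for both halves, so they can come to agree on noise. When that agreement is mostly in the solvent, tight masking hides it. The noise-substitution correction only deals with correlation that masking creates.

Take the unfiltered half-maps from each job and compute Re Σ(F₁F₂*) / √(Σ|F₁|² Σ|F₂|²) shell by shell, with F₁ and F₂ being their Fourier coefficients. Do it once without a mask and once with an identical tight mask. Your gold-standard focused job is the control.

Follow the unmasked traces out to Nyquist. An earlier drop is normal, provided the trace then stays around zero. If only the flexible trace levels off above zero, forms a hump or climbs again, suspect overfitting and write down the resolution where that starts. If the control does it too, search for something common to both, such as particles picked twice.

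Next, compare local resolution and density in the two maps for the core and each antenna. With a clean trace and better density, you can refine against the flexible map to its local resolution.

With a suspect trace, disregard features at the onset or finer, whatever the masked number says. Keep the flexible map only for antennae resolved well short of that point. Low-pass filter it to their local resolution or a little coarser, and fit your crystal structures with distance restraints. Leave side chains and fine pigment geometry uninterpreted. Refine the whole supercomplex against the conventional map with reference restraints.

Finally, inspect the helices in the filtered density, compute the model-map FSC against the conventional map, and publish masked and unmasked curves with each region's source map. How often this artifact occurs and how much it alters protein density are unsettled, so check each reconstruction. Passing does not guarantee freedom from bias.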